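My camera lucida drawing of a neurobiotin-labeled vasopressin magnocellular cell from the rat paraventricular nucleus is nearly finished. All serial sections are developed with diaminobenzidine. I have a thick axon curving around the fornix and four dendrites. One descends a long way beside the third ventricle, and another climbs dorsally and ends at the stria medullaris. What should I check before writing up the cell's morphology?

Those two long "dendrites" deserve another look. This cell type can send out several axon-like processes, so finding the pituitary-bound fiber does not identify the others.

Under oil at 100×, inventory all outgrowths of the soma and proximal dendrites. Photograph their roots at successive depths to exclude a neighbor's fiber, then pursue each continuous tube to its end. Follow the descending one toward the suprachiasmatic nucleus. For the dorsal one, scan the stria medullaris and lateral habenula, because staining can return after a blank stretch. Show that stretch as an inferred link. Check the amygdala and preoptic area as well.

An independently arising fiber qualifies as axon-like if it keeps its caliber over a long distance or divides extensively into fine beaded strands. A branch off the thick axon is a collateral. Short beaded sprigs on dendrites stay unclassified, in a separate color.

Give origins and branch points per category as lower bounds, with and without those sprigs. Keep the wording "axon-like," since these criteria rest on limited, mostly light-microscopic evidence.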